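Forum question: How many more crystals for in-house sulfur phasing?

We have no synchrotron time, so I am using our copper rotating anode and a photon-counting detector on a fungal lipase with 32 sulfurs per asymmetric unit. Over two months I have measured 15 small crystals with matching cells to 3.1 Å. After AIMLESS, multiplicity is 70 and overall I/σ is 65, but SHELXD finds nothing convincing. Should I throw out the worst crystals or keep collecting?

Best answer: Do neither yet. Your anomalous differences are around 1%, small enough for residual scaling errors to erase on any instrument. Feed all 15 unmerged, consistently indexed sets to phenix.scale_and_merge with Friedel mates separate, then repeat SHELXD. Its local scaling and anomalous weighting can turn a failed search into a solution. Evidence is limited and doesn't cover XSCALE, so compare merges yourself. If it still fails, keep collecting at low dose. Your statistics sound generous, but aim for a multiplicity of several hundred and I/σ comfortably above 100.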